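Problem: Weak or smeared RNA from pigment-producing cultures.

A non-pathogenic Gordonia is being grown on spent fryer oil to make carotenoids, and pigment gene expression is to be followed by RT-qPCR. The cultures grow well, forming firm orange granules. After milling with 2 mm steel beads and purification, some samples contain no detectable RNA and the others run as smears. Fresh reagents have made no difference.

The firm granules are the first clue. Growth on fats can pack Gordonia into dense aggregates that need washing. The larger correction, however, is to replace milling with concentrated lysozyme. Steel beads probably shear the RNA, and harder beating will not rescue it. Although the mycolic acid envelope can withstand a brief, dilute enzyme treatment, a high dose nearly always works.

1. Collect about 10 mg of wet cells and remove all liquid.
2. Wash with 500 µL of 0.1% Tween 80, then 500 µL of 0.5% NaCl, and drain. Soft clumps from alkane cultures can skip this step.
3. Resuspend in 100 µL of 40 mg/mL lysozyme and hold at 37 °C for a full hour. This step matters most. Leave out SDS, which offers no clear benefit.
4. Add the lysis buffer from a silica column kit and finish as the manufacturer directs. Do not switch to TRIzol, which is unlikely to give intact RNA.
5. Treat with DNase and include controls without reverse transcriptase, as considerable DNA can carry over.
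6. Expect a few hundred ng/µL in 50 µL, with A260/280 above 1.8 and A260/230 of at least 2.0. On a gel, look for a distinct 23S band about one and a half times as bright as 16S. Smearing or a ratio of 1 or less suggests degradation.

Pilot each substrate class to estimate the success rate, p. With independent failures, four cultures give at least three usable preparations with probability p⁴ + 4p³(1 − p), about 95% when p is 0.9. Grow five if p is nearer 0.8.

Support for this procedure is narrow, so confirm it on a gel with your own kit. Transcripts might also shift during digestion. If the pigment genes respond weakly or briefly, first compare against cells stabilized at harvest.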